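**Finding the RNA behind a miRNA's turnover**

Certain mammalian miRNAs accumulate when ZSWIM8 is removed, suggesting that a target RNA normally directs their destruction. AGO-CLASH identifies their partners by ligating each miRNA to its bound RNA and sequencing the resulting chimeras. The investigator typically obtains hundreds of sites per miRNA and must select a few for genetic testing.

Chimeras establish binding, but their number poorly predicts degradation, which usually requires extensive 3′ pairing. Selection therefore rests on the duplex.

Extend UTR and noncoding peaks roughly 10 nucleotides upstream. Demand a perfect seed match, no subsequent mismatch run exceeding seven, and at least six uninterrupted pairs among the miRNA's last 13 nucleotides. Both paired segments must have positive vertebrate phyloP scores. Order survivors by the hybridization energy of the miRNA's 3′ region alone, most negative first. Because findings vary among laboratories, verify that established triggers rank well.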